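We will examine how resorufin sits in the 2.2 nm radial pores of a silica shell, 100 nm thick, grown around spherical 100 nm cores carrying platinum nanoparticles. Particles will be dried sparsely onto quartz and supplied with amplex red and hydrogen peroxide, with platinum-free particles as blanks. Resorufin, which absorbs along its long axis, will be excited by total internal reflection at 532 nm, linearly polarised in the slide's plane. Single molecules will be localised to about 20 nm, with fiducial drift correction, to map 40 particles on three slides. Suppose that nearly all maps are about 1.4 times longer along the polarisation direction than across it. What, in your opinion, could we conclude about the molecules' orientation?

Excitation probability varies as the squared cosine of the angle between resorufin's long axis and the polarisation. Molecules lying along radial pores will therefore be brightest at the two ends of the particle along the polarisation direction. Molecules lying across the pores would give a map stretched the other way, while random or freely tumbling molecules would give a round one. Perfect radial alignment predicts an axis ratio of roughly 1.7 if detection follows excitation, or about 1.6 after localisation blur.

Irregular particles or patchy platinum could also elongate individual maps. However, particles land in random orientations, so neither would make nearly all 40 maps point along the polarisation on three slides.

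An optical distortion could have a fixed direction, but it would need to be large. For these 300 nm particles, a round map would have a standard deviation of roughly 60 to 70 nm. Stretching it 1.4-fold requires about that much additional error along one axis, well beyond the 20 nm precision or plausible residual drift. Porous silica in water also has too little refractive contrast to reshape the excitation that strongly, and the evanescent decay acts vertically.

The maps would support the conclusion that resorufin is preferentially oriented with its long axis along the radial pores and does not tumble freely. A ratio of 1.4 is consistent with substantial alignment and some wobble, although detection thresholds prevent reading an exact angle from it. Rotating the in-plane polarisation should rotate the elongation with it, providing a simple confirmation.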